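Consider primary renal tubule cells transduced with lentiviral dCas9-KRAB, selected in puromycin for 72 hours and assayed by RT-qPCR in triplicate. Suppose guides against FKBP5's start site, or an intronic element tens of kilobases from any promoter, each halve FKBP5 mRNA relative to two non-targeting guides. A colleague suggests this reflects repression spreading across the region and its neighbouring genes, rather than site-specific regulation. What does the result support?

The result supports the intronic element acting as a positive regulator of FKBP5 in these cells, most likely an enhancer. The start-site guides show that the repression system works, and the non-targeting guides account for transduction, puromycin selection and dCas9-KRAB expression.

Could spreading explain it instead? KRAB does recruit machinery that lays down repressive chromatin beyond the binding site, but effective silencing is usually concentrated within roughly a kilobase or two. That is why guides aimed at a promoter lose most of their effect when moved a few kilobases away. Here, repression would have to travel tens of kilobases and still be as strong as it is with guides placed directly at the start site, which is unlikely in a short experiment. Nothing measured points to regional silencing, and a fall in a neighbouring transcript would not itself lower FKBP5 mRNA.

An enhancer, by contrast, readily acts over that distance through chromatin looping. The reasonable conclusion is that the element contributes to FKBP5 expression, and that repressing it removes about half of the transcript.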